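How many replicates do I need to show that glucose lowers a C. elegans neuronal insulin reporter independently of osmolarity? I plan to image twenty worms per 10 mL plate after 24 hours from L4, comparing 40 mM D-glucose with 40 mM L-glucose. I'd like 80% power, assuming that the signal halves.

Best answer: Your effect size assumes that the control additive is inert. One that acts in the treatment's direction eats into the difference. Anti-infective tests in mice suffer this when the solvent, DMSO with polyethylene glycol, eases the disease itself.

L-glucose does lower your reporter. The halving is relative to water, so your contrast will be smaller, and extra replicates might only make you more confident in a false osmotic explanation.

Don't use L-glucose as the sole osmotic control. Keep it to test metabolism, and add water and 40 mM sorbitol (400 µL of 1 M stock per plate). Pilot all four, then calculate plates per group as about 16(SD/difference)², using the SD of plate means and the smaller of the two glucose-versus-sorbitol differences.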